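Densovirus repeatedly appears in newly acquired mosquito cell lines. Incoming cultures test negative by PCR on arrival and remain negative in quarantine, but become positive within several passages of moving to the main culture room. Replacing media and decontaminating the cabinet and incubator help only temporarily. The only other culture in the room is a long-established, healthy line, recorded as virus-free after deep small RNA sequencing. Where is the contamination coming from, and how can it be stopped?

The established line is the likeliest source. Mosquito cells can carry densovirus while looking healthy and yielding no viral small RNAs. Even a deep library shows only what the silencing pathways process, so record this line's status as undetermined until you test it directly. Continued shedding would explain why cleaning helps only briefly.

- Test its cells and spent medium by DNA PCR with two viral primer pairs, and sequence the products to compare with the newly infected lines. If it is negative, test shared pipettes, the aspirator and the water bath.
- Discard or relocate all positive cultures, then replace opened reagents and clean with fresh 10% bleach for ten minutes, rinsing metal afterwards. Ethanol is unreliable against this nonenveloped virus.
- Restart from stocks frozen in quarantine, with separate media for each line.

A clean culture that stays PCR-negative for six to eight passages in the room is good evidence that you've stopped it.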